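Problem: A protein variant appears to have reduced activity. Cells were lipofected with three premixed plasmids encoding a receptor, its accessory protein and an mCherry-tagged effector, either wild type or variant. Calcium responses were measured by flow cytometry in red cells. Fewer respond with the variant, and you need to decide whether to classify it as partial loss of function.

Cells expressing one co-transfected plasmid often fail to express the others, despite abundant uptake. Perhaps only half of expressing cells show all three, and extra DNA seldom helps. Your two samples could therefore differ in completeness as well as activity. Give each plasmid a distinct reporter outside the calcium channel, compensate with single-plasmid controls, and set each threshold on a transfection omitting that plasmid. Classify the variant by comparing responses among triple-positive live singlets. Evidence for that rough half is limited, so measure the complete share in both samples.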